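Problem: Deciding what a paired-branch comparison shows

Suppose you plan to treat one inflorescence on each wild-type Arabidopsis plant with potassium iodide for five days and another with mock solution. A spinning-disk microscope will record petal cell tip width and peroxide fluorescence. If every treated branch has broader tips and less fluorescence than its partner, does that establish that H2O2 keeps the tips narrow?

Potassium iodide (KI) shifts superoxide staining as well as the peroxide signal. In mature Arabidopsis petals, repeated doses brighten the superoxide dye dihydroethidium (DHE), though the support is qualitative imaging with no second probe. Other labs get weaker superoxide staining in roots that are pathogen-exposed or genetically overproduce ROS.

Why pairing falls short: It controls for differences between plants, but every effect of KI occurs on the treated branch. Consistent pairs cannot single out peroxide.

Remedy:

1. Take two sets of petals from each branch, on several plants.
2. Incubate one set in 40 µM DHE and the other in 10 µM CM-H2DCFDA, each for 30 minutes in 50 mM PBS, pH 7.4. Wash the second set three times.
3. Keep laser power and camera exposure fixed for each dye.
4. Calculate each plant's KI-to-mock ratios from matching epidermal regions.

Expect a peroxide ratio below one and a DHE ratio above one. Verify the latter with nitroblue tetrazolium, then present tip widening as a KI response accompanied by both changes.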